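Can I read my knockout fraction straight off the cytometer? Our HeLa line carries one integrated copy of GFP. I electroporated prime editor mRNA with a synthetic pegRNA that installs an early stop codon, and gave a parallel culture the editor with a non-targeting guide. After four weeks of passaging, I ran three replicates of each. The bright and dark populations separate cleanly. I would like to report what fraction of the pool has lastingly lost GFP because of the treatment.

Best answer: Yes, the ordinary comparison works for your experiment.

Fluorescence can mislead when you measure it within a few days of delivery. At that stage, a nickase targeted to a reporter can lower its protein without writing an edit or reducing its mRNA. A non-targeting guide misses that effect, so you would need to measure it using the same pegRNA and a nickase lacking reverse transcriptase.

Your cells, however, received RNA and then grew for four weeks. The mRNA, guide and editor protein have long since been degraded or diluted away, leaving nothing to target the gene.

Gate on live single cells and apply the same GFP threshold to every sample. If T is the bright fraction in the treated pool and C is the bright fraction in the control, report 1 − T/C, with its spread across replicates. Call it stable GFP loss, as you planned. Indels can also make a cell dark, so sequence the amplicon if you later want the frequency of the exact stop codon.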